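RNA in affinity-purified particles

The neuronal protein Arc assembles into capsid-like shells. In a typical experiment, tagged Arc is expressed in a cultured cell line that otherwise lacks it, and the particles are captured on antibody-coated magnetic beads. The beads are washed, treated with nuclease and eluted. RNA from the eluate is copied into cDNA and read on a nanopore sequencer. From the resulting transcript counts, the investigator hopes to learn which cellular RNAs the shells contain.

Nuclease resistance alone cannot answer this question, because cellular complexes may also cling to beads and shelter RNA. Carry an equal number of Arc-free cells through identical capture, washing, digestion and elution, preferably in triplicate, and sequence the corresponding eluate. Beads exposed only to buffer would miss this background. Calculate each transcript's enrichment as its counts per million with Arc divided by those without. An eightfold excess with adjusted p below 0.01 is a reasonable initial threshold for candidate cargo. Even plentiful rRNA remains indistinguishable from background unless it exceeds the control.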